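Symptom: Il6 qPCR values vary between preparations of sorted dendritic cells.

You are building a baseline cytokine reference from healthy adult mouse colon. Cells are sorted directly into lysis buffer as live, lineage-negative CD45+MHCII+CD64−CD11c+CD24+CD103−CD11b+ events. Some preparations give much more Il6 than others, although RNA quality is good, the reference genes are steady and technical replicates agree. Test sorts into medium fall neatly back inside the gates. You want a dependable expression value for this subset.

Repeat the sort with CD14 and CD26 added, and prepare dendritic cell (DC) RNA only from the CD26+ fractions.

Likely cause: The present gate admits CD64-negative macrophages with abundant Il6, so a shift in their share can move your result. Reanalysis cannot reveal them, because they truly satisfy every gate. Adding F4/80 or CD88 will miss them too.

Remedy: Display CD14 against CD26 within the final gate, using CD103+ DCs and conventional macrophages as landmarks. Fill three tubes, with CD14−CD26+ conventional DCs, CD14+CD26+ colon-specific DCs and CD14+CD26− macrophages, and assay each separately. The last two together typically account for around three in ten gated cells. Do not put CD14 in the dump channel, or your reference will omit a real DC subset. Dissect the same stretch of colon each time, since the mixture changes along its length.

Confirmation: Support for this division is limited to one laboratory's work in resting mice. Keep some cells alive and check that the CD26− fraction is vacuolated and ingests zymosan much more readily than the others.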